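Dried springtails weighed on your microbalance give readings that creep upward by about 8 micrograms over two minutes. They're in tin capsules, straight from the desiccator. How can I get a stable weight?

They're most likely taking up moisture from the air, which dried springtails do quickly. Crimp the capsules closed, dry them again at 60 °C overnight, and cool them over fresh desiccant for 30 to 60 minutes beside the balance. Take out one at a time with forceps and read at a fixed interval, such as 20 to 30 seconds. Crimping slows uptake but isn't airtight, and a dish of silica gel in the weighing chamber helps if you let it settle beforehand.

To confirm the cause, weigh an empty capsule treated identically. If it holds steady, the animals are absorbing water. If it creeps too, suspect a temperature difference, since a warm capsule reads light and climbs as it cools. Leave the capsules and forceps beside the balance for longer. Erratic readings suggest static, which an ioniser should fix, while drift with an empty pan points to the balance needing more time to warm up.

If the creep persists, record the weight every 15 seconds from opening the desiccator and extrapolate the early readings back to time zero, or use a hermetically sealed pan that you've weighed empty. Eight micrograms can exceed the dry mass of a small springtail, so pool enough animals to reach a few hundred micrograms where you can, and include a few blank capsules in each batch.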